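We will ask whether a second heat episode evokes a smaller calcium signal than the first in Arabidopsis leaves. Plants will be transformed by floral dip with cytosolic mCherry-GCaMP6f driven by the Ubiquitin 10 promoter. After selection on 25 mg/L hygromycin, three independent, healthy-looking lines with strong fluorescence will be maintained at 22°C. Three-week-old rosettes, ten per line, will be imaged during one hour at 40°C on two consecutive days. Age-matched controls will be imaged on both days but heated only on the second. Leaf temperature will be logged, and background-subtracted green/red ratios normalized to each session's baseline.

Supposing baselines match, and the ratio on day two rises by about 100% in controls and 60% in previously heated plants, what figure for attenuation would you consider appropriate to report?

Let's put the two rises side by side: 100% and 60% differ by 40 percentage points, which is 40% of the control response. What could distort that?

First, GCaMP contains calmodulin, so lifelong expression might disturb signalling. Roughly micromolar sensor adds some buffering, but the cell has substantial buffers already, and vacuolar and cell wall stores far exceed what the sensor binds. We have three healthy lines, and each supplies both groups. Buffering would have to differ after heating to create the gap, and matching baselines give us no reason to suspect that.

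Could the sensor saturate? Taking rough values of 100 nM resting calcium, half-saturation near 400 nM and a fiftyfold fluorescence range, a doubling leaves us far below the ceiling. Our two responses would correspond to rises of roughly 50 and 30 to 35 nM, so curvature barely alters the comparison. Its subsecond kinetics also easily follow heating over minutes.

Finally, an 18°C step changes fluorophore brightness and calcium affinity, and may shift cytosolic pH. With matching leaf temperature traces, the direct thermal effects are shared. A common multiplier of 10% either way would move our estimate to roughly 36 to 44%. That limits conversion to calcium concentration, but does not explain the gap.

We should therefore report about 40% attenuation of the baseline-normalized ratio response, calculated as 1 − 60/100, relative to age-matched plants heated for the first time. Dividing the peak ratios, 1.6 by 2.0, would give 20%, but that wrongly counts baseline as response.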